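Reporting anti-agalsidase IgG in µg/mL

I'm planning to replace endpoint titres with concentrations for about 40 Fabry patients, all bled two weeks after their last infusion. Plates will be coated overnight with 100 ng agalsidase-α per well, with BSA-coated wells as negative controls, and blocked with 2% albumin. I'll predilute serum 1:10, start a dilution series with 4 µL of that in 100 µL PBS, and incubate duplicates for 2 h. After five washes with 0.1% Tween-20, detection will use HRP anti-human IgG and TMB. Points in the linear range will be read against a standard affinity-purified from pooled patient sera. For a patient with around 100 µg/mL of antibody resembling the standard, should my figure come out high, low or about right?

If my figure turned out wrong despite clean BSA wells, where would I look? Those wells reveal sticky IgG, but they can't reveal something in serum that stops antibody binding, which the purified standard would escape. Residual drug is the obvious candidate, but agalsidase leaves plasma within hours, and even allowing for longer-lived immune complexes, little should remain at two weeks. Competing IgM or IgA would have to occupy much of the coat. With serum starting at roughly 1:250 and read further down the series, I doubt that they or the bulk proteins matter. Appreciable interference would also tend to show as back-calculated concentrations drifting with dilution.

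The other blind spot is the standard's assigned concentration. If elution inactivated half its IgG, every result would be doubled, with perfectly good curves. However, affinity purification selects for binding antibody, and nothing here suggests damage on that scale.

At 100 µg/mL, my first well holds roughly 400 ng/mL, or 40 ng of antibody. That may saturate the signal, but subsequent dilutions should reach the linear range, where antibody resembling the standard will behave like it.

I expect the figure to come out about right, near 100 µg/mL within ordinary ELISA error.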